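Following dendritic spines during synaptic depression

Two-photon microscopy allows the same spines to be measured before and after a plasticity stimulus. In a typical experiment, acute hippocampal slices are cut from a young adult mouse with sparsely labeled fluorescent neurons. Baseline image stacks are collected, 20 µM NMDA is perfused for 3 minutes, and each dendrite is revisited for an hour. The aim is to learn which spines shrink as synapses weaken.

The stimulus must be actively terminated. As NMDA delivery ends, perfuse the receptor antagonist APV at 100 µM for 5 minutes, then resume normal artificial cerebrospinal fluid. Include 1.3 mM Mg²⁺ and 1 mM sodium ascorbate in all three solutions. Prime the APV line and match its delay to the NMDA line, since early arrival can block induction and late arrival prolongs excitation. Correctly timed, this chase leaves long-term depression possible.

Rinsing alone lets some neurons depolarize and never recover. The likely reason is that NMDA remains in the tissue while depolarization removes the magnesium block from its receptors. An imaging experiment provides no voltage trace to reveal this, so spine loss from injury could be scored as plasticity. Discarding damaged dendrites afterward may select for resistant neurons.

Image control slices on the same schedule with the APV step alone. The frequency of washout failure and the separate benefits of APV, magnesium and ascorbate are not established, so patch some neurons under the microscope first and confirm that their resting potentials return near baseline.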